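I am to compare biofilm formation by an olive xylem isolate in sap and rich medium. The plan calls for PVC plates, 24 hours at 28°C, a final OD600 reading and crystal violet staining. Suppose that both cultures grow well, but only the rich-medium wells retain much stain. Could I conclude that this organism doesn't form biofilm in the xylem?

Starvation would be the obvious objection, but good growth in sap would answer it. What remains is that I'd be drawing a negative conclusion from half a habitat. When a behaviour needs several things from the surroundings, omitting any one of them can look like inability. I would have supplied the sap and omitted the wall that the cells normally cling to. Xylem bacteria can attach poorly to bare plastic or glass in sap, probably for that reason, so I could be recording a false negative.

All I could claim is little biofilm on PVC in sap. To go further I need a wall-like surface. I'll use carboxymethyl cellulose–dopamine on glass, since it is unproven on PVC: 20 mg/mL, with 20 µL of 1 M NaOH per mL, overnight at 37°C, then three rinses. I'll image coated and bare glass in both media against cell-free blanks. More coverage on the coating would show that the surface was limiting, though wettability or dopamine might deserve the credit rather than cellulose.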